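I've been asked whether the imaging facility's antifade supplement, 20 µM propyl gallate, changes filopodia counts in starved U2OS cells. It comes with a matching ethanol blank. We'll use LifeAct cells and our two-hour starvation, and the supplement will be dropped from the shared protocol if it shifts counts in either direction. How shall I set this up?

Solvent effects would be most people's first concern, but the blank covers those. What catches my eye is an antioxidant applied to an oxidant-driven response, since such compounds can generate one reactive species while consuming another. This one increases starvation filopodia, probably by making H₂O₂ from superoxide.

That misleads when someone takes a lack of inhibition to mean that oxidants aren't involved. For that question I'd need catalase and added peroxide. My decision, though, depends only on whether the count moves. Extra filopodia made through H₂O₂ are a real effect of the supplement, and disqualify it just as any other change would.

A simple comparison will do. I'll starve paired dishes with supplement or blank on three separate days, image them identically, count blind, and report the difference with its uncertainty.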